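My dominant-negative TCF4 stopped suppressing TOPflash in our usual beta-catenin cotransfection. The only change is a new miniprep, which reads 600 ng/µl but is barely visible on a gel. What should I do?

Your new miniprep probably contains far less plasmid than the reading suggests, so you're transfecting too little dominant-negative TCF4. Absorbance counts RNA and free nucleotides too, and RNA carryover from old or missing RNase A is the usual culprit. I'd make a fresh prep before repeating the assay.

For a quick check, linearize a nominal 300 ng and run it beside the same amount of a trusted plasmid, with an uncut lane of each. That much DNA should give a bright band. A dye-based dsDNA assay such as Qubit will also give you a more realistic concentration.

- A faint band of the right size with a fuzzy cloud near the dye front means RNA, although small fragments may not show. Add fresh RNase A to the resuspension buffer, usually 100 µg/ml, and store it at 4 °C.
- DNA in the well or a high smear suggests genomic contamination. Use less culture, mix by gentle inversion and keep lysis under five minutes.
- A downward smear that worsens after incubation in restriction buffer suggests nuclease carryover. Include the kit's optional wash, or use an endA-negative strain such as DH5alpha.
- If the trusted plasmid and ladder are faint too, rerun with fresh stain before blaming the prep.

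Grow the replacement from a single colony with fresh antibiotic, ideally retransformed from the prep that worked. Even an apparently empty tube rinsed with 10 µl of water usually gives colonies. A transfection-grade midiprep will supply a whole series of experiments. Confirm it by digest, and check that band intensity agrees with the reading.

Then test your usual dose alongside half and double that amount, holding beta-catenin constant and balancing total DNA with empty vector. Include the old prep if any remains. If well-quantified DNA still fails to suppress TOPflash, sequence the whole plasmid and blot for the protein, since you may have picked a wrong or rearranged clone.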